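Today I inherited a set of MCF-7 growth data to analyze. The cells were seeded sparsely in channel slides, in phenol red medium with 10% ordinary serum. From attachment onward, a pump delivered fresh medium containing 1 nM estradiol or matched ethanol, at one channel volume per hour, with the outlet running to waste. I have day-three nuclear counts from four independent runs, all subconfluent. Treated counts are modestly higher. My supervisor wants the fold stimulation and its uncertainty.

A modest estradiol effect in ordinary serum makes me ask whether the cells sat in their own medium. In a static well left for days, secreted factors build up, support growth and mask the hormone response. There I would seed sparsely and replace everything daily, since adding more hormone would not clear them.

Here, though, fresh medium passes through once and goes to waste. Each channel receives 24 volumes a day, in both groups, so there is no days-old medium to remove. I have no reason to add manual changes or to treat the effect as hidden by accumulation.

I will analyze the counts as usual. Within each run, I will divide the mean estradiol count by the mean ethanol count and take the logarithm. The 95% interval is the mean of those four values plus or minus 3.18 times their standard error. Back-transforming gives the fold stimulation and its limits. Runs are my replicates, and I will report the result as the response in this medium under flow.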